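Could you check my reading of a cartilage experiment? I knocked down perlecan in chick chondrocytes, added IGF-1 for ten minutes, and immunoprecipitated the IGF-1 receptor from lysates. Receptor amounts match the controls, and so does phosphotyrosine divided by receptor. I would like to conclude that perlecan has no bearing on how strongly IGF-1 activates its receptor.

Lysates include internal receptors that IGF-1 never reaches. Losing perlecan could shrink the surface pool without changing the total, so your matching ratios might hide fewer receptors responding more strongly.

Repeat with parallel unstimulated dishes. Label them with membrane-impermeable biotin, quench, lyse and capture on streptavidin. Calculate S as captured receptor divided by a stable surface control. Express S and your phospho/total ratio, R, relative to control cells. Since totals match, R/S is an index of activation per surface receptor. Calculate it for each replicate, and report R, S and R/S together.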